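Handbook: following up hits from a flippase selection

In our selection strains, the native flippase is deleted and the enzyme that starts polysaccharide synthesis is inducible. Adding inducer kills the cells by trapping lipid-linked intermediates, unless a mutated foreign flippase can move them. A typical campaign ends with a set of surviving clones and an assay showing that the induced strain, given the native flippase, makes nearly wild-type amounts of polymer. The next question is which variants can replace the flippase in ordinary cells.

Answer this by testing every variant with the initiating enzyme under native control. The nearly normal yield was obtained with an efficient flippase, so it cannot tell you how much more a weak one must handle in the wild type.

1. Drop polymer-free survivors and retransform the other alleles. This proves rescue under selection conditions only.
2. Compare polymer per cell mass, colony size and shape with wild type and the native-flippase selection strain. Low yield warns of marginal activity.
3. Build a strain with native initiation and an inducible native flippase elsewhere. Insert each variant at the native flippase locus, retaining its promoter and ribosome-binding site. Keep inducer present to avoid selecting suppressors.
4. Plate dilutions with and without inducer, alongside native and unmutated foreign flippase controls. Score colony size and uninduced count divided by induced count. This is the deciding test.
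5. Delete the inducible copy from those that pass, because it may leak, and confirm polymer production.

Report each background separately. Transfer rates are poorly known, so allow for most hits failing.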